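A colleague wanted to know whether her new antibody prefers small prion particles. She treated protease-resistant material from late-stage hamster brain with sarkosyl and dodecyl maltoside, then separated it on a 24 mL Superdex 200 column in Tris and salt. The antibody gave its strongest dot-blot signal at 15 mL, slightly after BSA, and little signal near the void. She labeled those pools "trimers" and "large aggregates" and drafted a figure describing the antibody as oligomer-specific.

The figure cannot support that claim, because the pools may not differ in size. In detergent-free buffer, large prions seem to adsorb to the resin and come off when the sample's micelles pass, near BSA. Light scattering would not rescue the labels, since it may mostly measure those micelles.

She should rename the pools by elution volume and size them without a column. That means layering the load and each pool onto iodixanol velocity gradients, with sample density matched to the top, alongside monomer and size standards. One set should contain detergent. Real trimers will remain near the top. If the protein outruns thyroglobulin, she should write "mostly multimers above 665 kDa" and drop the specificity claim. A shift toward the void with detergents in the column buffer would further suggest adsorption.

Until then, the label is "size undetermined, probably large multimers". That expectation would not extend to early-infection or freshly amplified samples, where small oligomers can predominate. Not every lab sees this behavior, so she needs to test her own preparation.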